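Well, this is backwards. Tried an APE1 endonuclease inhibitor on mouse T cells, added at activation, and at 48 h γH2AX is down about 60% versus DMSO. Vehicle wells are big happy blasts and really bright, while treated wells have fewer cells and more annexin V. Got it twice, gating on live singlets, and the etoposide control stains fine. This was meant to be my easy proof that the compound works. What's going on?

Lower γH2AX fits APE1 inhibition. Healthy blasts are bright from replication, and your treated cells probably cycle less. Uncut abasic sites also leave the backbone intact, so signal can fall while lesions accumulate. Your live gate may also exclude the most damaged cells. Evidence for this drop is mixed and inhibitors may differ from knockouts, so check it.

Activate for 40 to 48 hours first, then add a dose range for 2 to 6 hours, finishing with a 30-minute EdU pulse. Include your original schedule. Compare γH2AX within matched EdU and DNA content gates, excluding cleaved caspase-3-positive cells. If the gap disappears, reduced cycling probably explains it. If it persists, reduced repair signalling is more plausible.

Off-target toxicity could look the same, so this doesn't prove APE1 inhibition. For that, measure abasic site accumulation with an aldehyde-reactive probe in dividing cells, with and without inhibitor, adding a brief MMS challenge if needed. If sites don't increase at tolerated doses, try an unrelated inhibitor or Apex1 deletion.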